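Reading only the overall severity score, I'd have dismissed a useful plant resistance gene. Such a gene can cut viral load and yellowing substantially while doing little for leaf curling. Because the stubborn symptom dominates the scale, the benefit becomes clear only when each symptom is scored alone.

I'd have misread sequence learning too. Replacing a practised pattern of button presses slows people, but they soon begin to adapt. Averaging early and late responses probably makes a sharp setback look modest. Both measures flatten an effect by including things that hardly share it.

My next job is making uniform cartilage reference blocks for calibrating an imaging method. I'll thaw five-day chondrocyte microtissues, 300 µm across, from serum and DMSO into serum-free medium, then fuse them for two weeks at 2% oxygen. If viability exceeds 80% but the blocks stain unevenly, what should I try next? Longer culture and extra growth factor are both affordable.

Either choice assumes that the thaw went well, on the strength of a figure covering every cell. Such figures understate whatever happens to just one subgroup. The core would be my persistent curling or my adapted responses, steadying the number while the surface changed drastically. A dead 10 µm rim leaves 81% viability at this size. I could spend weeks feeding blocks whose joints were spoiled on the first morning.

Rescoring would only expose that, so I'd change the thaw. Going directly into serum-free medium can kill the outer cells, presumably through an abrupt drop in protein osmotic pressure. The glycosaminoglycan-poor seams last through two weeks, and I can't count on remodelling. I'd take a new vial, remove DMSO in 10 mL of warm 90% serum, and give five minutes each in 50% and 10% before the serum-free wash. Confocal live/dead imaging beside a directly diluted sample should show whether I've saved the rim.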